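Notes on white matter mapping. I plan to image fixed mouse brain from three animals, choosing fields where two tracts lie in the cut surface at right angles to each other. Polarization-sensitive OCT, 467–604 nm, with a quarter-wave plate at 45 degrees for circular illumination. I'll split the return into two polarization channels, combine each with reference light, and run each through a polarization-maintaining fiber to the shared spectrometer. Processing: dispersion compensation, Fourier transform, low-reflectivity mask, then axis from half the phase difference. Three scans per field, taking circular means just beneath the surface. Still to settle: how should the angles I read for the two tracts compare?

I'll follow the light from the quarter-wave plate. It enters the tissue circularly polarized, so it favours neither tract. Aligned myelinated axons, which remain birefringent after fixation, transfer some of it into the other return channel. The amount depends on retardance, while its phase carries twice the axis angle. Tracts at right angles should therefore differ by 180 degrees in interchannel phase. Light that is absorbed or scattered outside the aperture mainly costs me signal.

Could the plate put light in the wrong channel? It cannot be exactly quarter-wave across 467–604 nm, and leakage matters most at the surface, where little retardance has accumulated. To bend the angles badly, it would have to rival the tissue signal. For a plate centred on my band, the error changes sign across the spectrum and largely averages out, while white matter builds useful retardance within a few tens of micrometres. I expect a modest error, provided I skip the surface reflection itself.

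Next come the separate fibers, whose phases could differ and drift. But each channel has already met its reference, so sample and reference light travel together and the fiber phase cancels in their interference. Any remaining offset from the upstream optics or spectrometer is shared by two tracts in the same scan at similar depth. It would have to change by 20 degrees between them to cause a 10-degree axis error, which is unlikely. Finally, common dispersion compensation preserves the phase difference, the mask drops noisy pixels, and halving gives an axis that repeats every 180 degrees, so I take circular means on the doubled angles.

I expect the two tracts to read about 90 degrees apart, modulo 180. Both may share an arbitrary offset, so absolute directions would need a known reference axis, but their comparison stands as planned.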